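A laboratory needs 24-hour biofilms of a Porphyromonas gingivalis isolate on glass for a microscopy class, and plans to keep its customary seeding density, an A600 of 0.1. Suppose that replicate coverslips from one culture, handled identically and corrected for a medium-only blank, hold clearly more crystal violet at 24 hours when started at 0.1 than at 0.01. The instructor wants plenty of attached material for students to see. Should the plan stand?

Question 1. When is there reason to distrust a generous inoculum?

Answer. The concern comes from strain ATCC 33277 growing alone in static culture on Thermanox, where heavier seeding can lower or prevent biofilm formation. In that system, 0.01 gives an easily stained biofilm in three days despite daily partial medium changes. Poor results from a heavy inoculum therefore call for a comparison with 0.01 before any more cells are added.

Question 2. Which fact decides the present case?

Answer. The laboratory's own isolate, on its own surface and at the required time, leaves more stain at 0.1. Because the culture and handling are shared and the background is subtracted, that difference reflects the effect of seeding density on attached biomass. Behavior on Thermanox over three days does not override it.

Question 3. What should the instructor do?

Answer. She should choose whichever density leaves more material attached when the class needs it. An A600 of 0.01 is a workable starting point in another system, and here it yields less. She should prepare the class coverslips at 0.1 as planned.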